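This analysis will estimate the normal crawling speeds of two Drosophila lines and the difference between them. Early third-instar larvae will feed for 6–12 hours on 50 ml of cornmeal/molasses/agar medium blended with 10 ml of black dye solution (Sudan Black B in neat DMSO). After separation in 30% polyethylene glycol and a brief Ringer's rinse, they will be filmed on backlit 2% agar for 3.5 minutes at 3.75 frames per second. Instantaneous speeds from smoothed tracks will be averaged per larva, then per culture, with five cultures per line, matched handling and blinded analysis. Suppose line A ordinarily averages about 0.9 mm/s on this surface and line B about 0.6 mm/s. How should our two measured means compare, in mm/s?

Both means will probably fall below the normal 0.9 and 0.6 mm/s, possibly far below, and we cannot expect the 0.3 mm/s difference to survive.

The reason is the dye mixture. A marker in the gut might have little effect on crawling, but ours comes with its solvent: 10 ml of neat DMSO in 60 ml of food is about 17% by volume. Larval diets normally keep DMSO to a few tenths of a percent, and toxicity becomes a concern at roughly 1%. Larvae will be eating and lying in many times that concentration for 6–12 hours, so we should expect sluggishness, reduced feeding and possibly deaths. A brief rinse will not undo what they have absorbed.

Matched handling and blinding cannot recover normal speeds when every animal has been exposed. Nor will the effect necessarily cancel between lines, since they may differ in intake and sensitivity. Even an equal halving of speed would shrink the gap to 0.15 mm/s, and filming only larvae that still crawl would add selection bias.

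We will therefore replace the Sudan Black solution with a water-soluble food dye, or track undyed larvae under dark-field illumination. If we use dye, we will first compare dyed and undyed siblings from each line, with the same separation and rinse. Only once those agree will we read the culture means as normal speeds, with five replicates per line.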